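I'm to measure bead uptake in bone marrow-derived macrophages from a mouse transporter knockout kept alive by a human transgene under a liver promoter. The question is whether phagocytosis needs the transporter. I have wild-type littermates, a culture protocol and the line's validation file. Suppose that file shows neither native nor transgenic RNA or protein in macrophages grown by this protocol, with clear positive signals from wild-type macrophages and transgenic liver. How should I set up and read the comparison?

The key step is to establish that the very cells I'll assay lack both versions of the transporter, and the validation file does that. It covers RNA and protein in macrophages prepared as mine will be. Wild-type macrophages show that the native product was detectable, and transgenic liver shows the same for the human one, so the negatives are meaningful.

Rescued knockouts cause trouble when the transgene is active in the cells under study. Gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice are the example I remember. Their marrow-derived macrophages express human CFTR despite its intestinal promoter, and mouse-only assays overlook it. In my line that possibility has been checked directly and excluded, so I have no reason to find other donors.

I'll differentiate both genotypes together, give them equal bead doses for equal times, and count each mouse as a replicate. Similar uptake, measured with adequate precision, would support the transporter being unnecessary under these conditions. I'm treating these as knockout cells and scheduling the assay.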